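A bacterial geneticist would naturally assume that a sensor kinase mutant with normal reporter output is a normal enzyme. Yet my reading says that a badly impaired kinase can still drive the whole response. The damage appears when the purified protein's self-phosphorylation rate is measured.

Membrane biochemists meet something similar. Cold detergent leaves both weakly and firmly raft-associated proteins insoluble, and warm detergent dissolves both. Only in between, around 20°C, does the weak association give way alone. The mechanisms differ, but both standard tests sit where the signal has stopped following the property of interest.

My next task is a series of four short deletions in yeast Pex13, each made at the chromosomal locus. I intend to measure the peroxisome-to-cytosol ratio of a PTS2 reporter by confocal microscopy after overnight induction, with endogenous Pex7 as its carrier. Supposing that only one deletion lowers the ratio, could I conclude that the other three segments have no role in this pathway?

Those three negatives would rest on a downstream signal that may already be at its maximum, where partial losses vanish. My ratio is the kinase reporter, and plentiful Pex7 is the forgiving cold extraction. Since it can keep cargo arriving despite poor recycling, I would risk undercounting the segments that matter.

I needn't purify anything, as I can create the intermediate condition in cells. Before clearing those three, I'll retest them with Pex7 lowered about tenfold by a riboswitch and 250 µM tetracycline. Blots must show matched levels, and wild type must still import. A PTS1 reporter, which bypasses Pex7, should stay normal if a defect is specific. Finally, I'll compare pelleted with total Pex7 at native expression, to look for carrier that arrives and fails to leave.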